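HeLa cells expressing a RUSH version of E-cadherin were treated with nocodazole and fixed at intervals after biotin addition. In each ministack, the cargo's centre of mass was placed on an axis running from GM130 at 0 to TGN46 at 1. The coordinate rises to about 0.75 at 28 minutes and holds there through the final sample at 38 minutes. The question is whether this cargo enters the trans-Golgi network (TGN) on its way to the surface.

Begin with the supply. Biotin release is effectively irreversible, so late molecules enter the cis face while early ones approach the exit. With a fraction fᵢ at each position xᵢ, the measured centre is

x = Σfᵢxᵢ.

For pools at 0 and 1, x simply equals the TGN fraction. A reading of 0.75 therefore fits either one trans-Golgi pool or three quarters of the cargo already in the TGN. Measuring more stacks cannot distinguish them, but three tests follow.

1. Let the cis fraction fall. Chase for 60 minutes or more, until the ER is empty and the Golgi still measurable, and see whether cargo overtakes the trans marker galactosyltransferase.
2. Measure the fractions directly. At plateau times, count immunogold per cisterna and TGN in electron micrographs of more than 15 stacks.
3. Record passage chemically. Immunoblot a soluble companion reporter bearing a furin site. Mostly intact cellular protein and fully cleaved secreted protein support passage, although furin also acts beyond the Golgi.

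Infer passage when all three agree. Influx is only the probable cause of such plateaus, and findings differ between laboratories, so verify this for your cargo.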